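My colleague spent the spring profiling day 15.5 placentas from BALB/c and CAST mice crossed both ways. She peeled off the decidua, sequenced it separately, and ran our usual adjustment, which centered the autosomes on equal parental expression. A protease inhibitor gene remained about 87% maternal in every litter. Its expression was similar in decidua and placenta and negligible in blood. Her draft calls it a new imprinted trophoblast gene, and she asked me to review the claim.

Peeling a placenta leaves behind the maternal cells most tightly attached to invading trophoblast. Their RNA enters the fetal library, while in the decidual library it is diluted by deeper tissue. A gene peculiar to those cells can thus escape an adjustment that works nearly everywhere else.

I told her that her evidence fits this explanation as well as it fits imprinting. When maternal cells supply a fraction f of a biallelic gene's RNA, the maternal share is (1 + f)/2. A few highly expressing cells supplying three quarters of the transcripts would give roughly her result in both crosses.

She should first run RNA in situ hybridization across the intact boundary. Signal in adjoining maternal cells would make her ratio uninterpretable, whether or not trophoblast also stains. To claim imprinting, she must then show the bias in reciprocal trophoblast cultures or genotype-verified fetal cells. For now, the gene should leave her imprinted set, and the draft should report maternal bias in tissue, give both explanations, and leave trophoblast allele use open.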